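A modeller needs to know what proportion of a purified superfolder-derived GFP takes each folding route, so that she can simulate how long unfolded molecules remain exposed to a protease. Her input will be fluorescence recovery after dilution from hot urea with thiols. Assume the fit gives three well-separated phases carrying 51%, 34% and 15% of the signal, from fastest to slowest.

**1. Most people would enter three folding populations with those percentages. What is wrong with that?**

When this GFP refolds from hot urea with thiols, about 10–20% of the regained fluorescence appears at the rate of chromophore maturation. Those molecules are likely to be folded while still dark. Counting them as unfolded would exaggerate their exposure to protease.

**2. How should she test the last phase?**

She should denature another aliquot, at 5 µM, with 5 mM dithionite to reduce the chromophore. After diluting both samples 100-fold into aerated buffer at 25 °C, she records for at least two hours. Fitting the reduced aliquot to F = A[1 − exp(−kt)] gives k for oxidation, the slowest part of maturation. She compares k with her slowest freely fitted rate. A mismatch, with aggregation and drift excluded, leaves her original analysis standing.

**3. What goes into the simulation if they match?**

She reports the 15% separately as probable maturation and states whether her yield includes it. She then starts the model with two folding populations, 51/(51 + 34) = 60% and 34/(51 + 34) = 40%.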